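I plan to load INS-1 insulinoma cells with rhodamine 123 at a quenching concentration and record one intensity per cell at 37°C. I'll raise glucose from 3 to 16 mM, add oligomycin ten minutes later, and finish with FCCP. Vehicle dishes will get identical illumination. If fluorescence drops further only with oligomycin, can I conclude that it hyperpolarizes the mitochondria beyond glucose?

Most people would ask about bleaching, but your equally illuminated vehicle dishes cover that. My concern is that the drug acts on the machinery producing your signal. Whenever that happens, a reading can move while the quantity behind it stays put. Cells released from an inhibitor of cholesterol esterification, for instance, seem to regain extra enzyme activity because substrate piled up during treatment.

Your reading assumes that mitochondrial light stays constant while dye leaves the cytosol. But mitochondria supply at least ten times more light, so a 5% dimming can pass for a halving of cytosolic dye.

Oligomycin can cause such dimming in insulinoma cells, giving a reproducible "hyperpolarization" that never happened, so your drop wouldn't justify the conclusion. Image at about 0.2 µm per pixel, high-pass filter to pick out mitochondria, and use a maximum projection over time to find nuclear regions they never enter. Measure those in unfiltered, background-subtracted images, and plot mitochondrial fluorescence separately. Claim hyperpolarization only if the nuclear trace falls with oligomycin and rises with FCCP.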